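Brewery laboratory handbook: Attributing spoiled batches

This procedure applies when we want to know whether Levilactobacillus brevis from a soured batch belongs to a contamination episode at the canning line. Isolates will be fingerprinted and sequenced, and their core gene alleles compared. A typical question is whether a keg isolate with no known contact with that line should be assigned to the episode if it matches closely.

A close relative outside a cluster can be fewer alleles from its members than some are from each other. In Listeria monocytogenes ST5, this can mislead cutoffs, core genome UPGMA and minimum spanning trees, so regard it as possible in our spoilage bacteria too.

1. Sequence affected batches, about fifty line isolates, unrelated fingerprint matches and an outgroup of the same sequence type. These show where the episode's clade ends.
2. Obtain assembly-based or combined allele calls. Assembly-free calls alone can undermine the next step.
3. Build a neighbor-joining tree, disregarding missing loci pair by pair, and read membership from the clades. It drops UPGMA's assumption of equal rates and can expose a separation that UPGMA conceals.
4. Confirm with a whole-genome MLST or SNP phylogeny, which draws on variation beyond the core scheme.
5. Review transfer and ingredient logs, because separate clades can still arrive from one supplier.
6. Attribute the keg to the canning episode only when its isolate is inside the confirmed clade and the logs support a route.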